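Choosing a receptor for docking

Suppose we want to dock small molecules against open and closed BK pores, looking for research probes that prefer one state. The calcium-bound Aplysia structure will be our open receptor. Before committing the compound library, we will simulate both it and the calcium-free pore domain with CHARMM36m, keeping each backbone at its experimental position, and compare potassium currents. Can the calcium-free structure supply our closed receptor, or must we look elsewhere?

The choice rests on a current ratio, so begin with how a simulated current arises. If N net potassium ions cross in time t, then I = Ne/t, where e is the elementary charge. One crossing per microsecond is about 0.16 pA.

Each ion must traverse the cavity, which is easy when there is ample water to surround it. Hydration in turn depends on the cavity's width and lining. The measured current is therefore an average over the shapes that the simulation permits.

In this calcium-free pore, free inner helices move a little closer and rotate hydrophobic side chains inward, displacing most of the water. Restraints remove those shapes from the average. Thus R = I(calcium-free)/I(open) comes out near one under restraint, but on the order of a tenth after release. The proposed setup would have us reject the candidate because of our own restraints.

The procedure follows from this:

1. Restrain both backbones for just the initial 50 ns, while their surroundings settle.
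2. Give both 200 ns with neither restraints nor voltage. Tolerate roughly 0.2 nm RMSD, because this movement is what changes the current.
3. Sample each without restraints in ten replicas of at least 0.5 µs, using 300 mV and 1 M potassium.
4. During all stages, use cavity dummy atoms that weakly repel only lipid tail carbons, so that lipid entry cannot distort either current.
5. Calculate R from the mean currents. Compare water counts with the open pore too, since poor conduction does not require an empty cavity.

The compact shape may owe something to the force field or omitted sensors, which makes it a working model of closure. If R is low and the open control remains wet and conducting, take representative released calcium-free frames as the closed receptor and dock against them alongside released open frames.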